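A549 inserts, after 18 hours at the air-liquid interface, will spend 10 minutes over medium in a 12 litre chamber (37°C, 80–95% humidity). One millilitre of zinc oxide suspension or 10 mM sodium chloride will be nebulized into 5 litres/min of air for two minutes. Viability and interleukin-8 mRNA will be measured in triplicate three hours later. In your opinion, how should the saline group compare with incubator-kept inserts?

The saline group should closely match the incubator inserts, with viability near 100% of theirs and interleukin-8 mRNA at or near baseline.

Drying or osmotic injury would require substantial water loss or a sustained change in tonicity. Here the cells are already accustomed to air, remain over medium, and spend only ten minutes in a warm, humid chamber with gentle airflow. Although 10 mM saline is hypotonic, one millilitre spread over several hundred square centimetres deposits at most a few microlitres per square centimetre, which quickly equilibrates with the much larger volume of medium below. The salt added is trivial. Saline is therefore a sound baseline for judging the zinc oxide response.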